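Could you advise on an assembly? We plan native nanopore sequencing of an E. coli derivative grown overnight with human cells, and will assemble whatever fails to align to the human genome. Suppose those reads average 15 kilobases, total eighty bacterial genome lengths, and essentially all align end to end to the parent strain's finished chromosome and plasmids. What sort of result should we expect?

Most people would fear that human DNA leaves too little coverage, but eighty genome lengths of matching long reads is ample.

I paused instead at your choosing reads by exclusion. A pool defined that way exaggerates its supposed contents whenever something else falls into it. In co-cultures, human repeats can escape alignment, inflate the apparent bacterial depth, and produce tangled contigs and spurious plasmids.

For that to happen, though, an appreciable part of the pool must be something other than your bacterium. In the case you describe, essentially every read matches the parent along its whole length. That identifies the reads directly and leaves no room for a hidden mass of human sequence.

You can therefore take the eightyfold depth at face value. Assemble the whole non-host set with your usual settings, and expect a chromosome in one or a few contigs.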